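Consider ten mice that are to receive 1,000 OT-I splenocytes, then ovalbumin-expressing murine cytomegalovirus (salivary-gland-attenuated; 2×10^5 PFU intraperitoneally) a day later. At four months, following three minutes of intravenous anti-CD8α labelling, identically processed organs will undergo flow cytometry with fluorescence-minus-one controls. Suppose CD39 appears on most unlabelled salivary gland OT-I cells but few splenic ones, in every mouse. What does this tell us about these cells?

Let's begin with what the detector sees, which is anti-CD39 fluorescence on events gated as OT-I cells. Lack of intravenous label tells us those cells were shielded from the blood during those three minutes, placing the gland cells outside the vessels.

Could we get this pattern if the T cells had no CD39? Salivary gland digests are autofluorescent, but each organ's fluorescence-minus-one control would reveal that. Dead cells, or doublets with CD39-rich endothelial and myeloid cells, could give real antibody signal. They would have to account for most OT-I events in all ten mice, which is implausible with ordinary viability and singlet gating. Identical processing also makes selective loss of the epitope from spleen unlikely.

Could the model be responsible? A single high-affinity receptor and an attenuated virus may influence how many cells express CD39. However, 1,000 transferred cells is near the physiological precursor range, and both organs contain the same clone responding to the same infection. Neither feature explains away the difference between organs, although extending the exact percentages to a natural response would need tetramer staining of endogenous cells.

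We should also be careful about what CD39 means. It is an ectoenzyme that breaks down extracellular ATP, and it appears on functional resident memory cells as well as chronically stimulated ones. We could see this staining without exhaustion or any continuing antigen recognition in the gland.

So we can accept the result as a real, tissue-associated difference: four months after infection, most extravascular salivary gland OT-I cells express CD39, while most splenic cells of the same specificity do not. That fits a resident memory phenotype, which CD69 and CD103 staining would support. It does not tell us whether the gland induces CD39 or preferentially retains cells expressing it, or whether those cells are impaired, which would take a functional assay.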